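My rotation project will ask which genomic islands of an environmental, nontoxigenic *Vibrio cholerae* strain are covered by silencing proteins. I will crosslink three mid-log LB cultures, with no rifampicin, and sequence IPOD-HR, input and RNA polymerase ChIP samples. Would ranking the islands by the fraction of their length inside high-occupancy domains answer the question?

Best answer: That ranking could put your best candidates last. Under those conditions, in one or more strains of this species, some quiet, AT-rich regions are depleted relative to input, and many coincide with H-NS binding. Your measure would give them zero coverage.

Call extended negative domains as a second, separate class. Then, starting at known silenced islands, view each culture's signal before polymerase subtraction beside its input and polymerase tracks. Retain regions that are reproducibly below zero, well represented in the input and low in polymerase. These are candidates for silencing, with binding still to be confirmed. A dip that misses any criterion should not count towards coverage.

Compare each class's AT content with the sequence outside both, using 1,000 positional shuffles that preserve count and lengths and exclude the other class. If you can find H-NS ChIP-seq or polymerase data from an *hns* mutant, examine each domain within its wild-type limits, because sign does not reveal H-NS dependence.

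Give every island two columns, positive coverage and retained negative coverage, and pick follow-up targets from both.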